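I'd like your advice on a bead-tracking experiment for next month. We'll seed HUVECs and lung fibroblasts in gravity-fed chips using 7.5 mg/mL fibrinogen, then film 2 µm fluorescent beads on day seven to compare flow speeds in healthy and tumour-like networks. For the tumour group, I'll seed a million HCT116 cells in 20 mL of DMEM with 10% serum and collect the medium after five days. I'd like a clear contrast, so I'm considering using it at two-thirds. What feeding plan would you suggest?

Halve that dose. At one-third you can expect vessels around 50% wider than the healthy ones, with flow preserved. At one-half and above, shapes become extreme and perfusion is hit or miss, and at two-thirds the culture often detaches from the chamber walls. There are no firm numbers on those losses, but you would risk mapping only the few routes that happen to carry beads. Stronger αvβ3 staining in plates wouldn't justify the higher dose, as it goes on increasing after perfusion has begun to suffer.

Feed all chips complete EGM-2 until 24 hours, then switch to EGM-2 without VEGF and FGF. From 48 hours, give the tumour group one-third conditioned medium, topping up the other supplements to their standard final levels.

Do a small practice run first, covering zero, one-third, one-half, and one-half cell-free DMEM with serum. Assess dextran perfusion and diameter on day seven. If even the healthy networks flow poorly, try leaving VEGF and FGF in. Once the healthy and one-third groups both perfuse reliably and differ in width, film your beads in those two.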